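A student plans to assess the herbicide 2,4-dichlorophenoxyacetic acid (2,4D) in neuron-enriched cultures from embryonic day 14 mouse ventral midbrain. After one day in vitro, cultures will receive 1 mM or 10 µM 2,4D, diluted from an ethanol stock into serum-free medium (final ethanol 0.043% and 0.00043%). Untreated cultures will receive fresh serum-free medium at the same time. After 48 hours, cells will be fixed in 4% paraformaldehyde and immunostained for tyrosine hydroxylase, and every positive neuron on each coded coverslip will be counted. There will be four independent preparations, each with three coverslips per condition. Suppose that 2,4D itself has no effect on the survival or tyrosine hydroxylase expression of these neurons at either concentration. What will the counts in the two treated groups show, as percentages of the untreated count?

Both treated groups should give about 100% of the untreated count, with only ordinary scatter and no dose-related decline.

Since 2,4D itself is assumed to have no effect, a real difference would have to come from something else that distinguishes the cultures. The obvious candidate is ethanol, which the treated cultures receive and the untreated ones do not. Could it kill enough dopaminergic neurons to be mistaken for herbicide toxicity?

The amounts make that very unlikely. Ethanol at 0.043% by volume is roughly 7 mM, and 0.00043% is roughly 0.07 mM. Substantial killing of cultured neurons generally takes many tens to hundreds of millimolar. Even the higher concentration is below the 0.1% commonly used as a vehicle, and some will evaporate during the 48 hours. Embryonic neurons in serum-free medium are delicate, but they would need to be exceptionally sensitive to ethanol for this exposure to change the count appreciably. A matched vehicle control would be tidy practice, but its absence does not alter the prediction.

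The other handling is shared. All groups receive fresh serum-free medium at the same time, so any loss caused by the medium change or by time in culture affects them equally and cancels when the counts are expressed as percentages. Fixation and staining are also the same. Coding the coverslips guards against counting bias, and counting every positive neuron avoids errors from choosing fields in an unevenly distributed culture.

The yield of tyrosine hydroxylase-positive neurons will vary between dissections, so the student should average the three coverslips per condition, express each mean relative to that preparation's untreated mean, and treat the four preparations as the replicates. Individual values will fall somewhat above or below the control, but the means at both 1 mM and 10 µM should lie close to 100%.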